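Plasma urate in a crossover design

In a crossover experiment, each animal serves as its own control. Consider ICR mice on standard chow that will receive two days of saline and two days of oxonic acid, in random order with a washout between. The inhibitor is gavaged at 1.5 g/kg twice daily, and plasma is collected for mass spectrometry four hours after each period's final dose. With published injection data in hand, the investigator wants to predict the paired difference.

The difference may be near zero, because this oral regimen appears to inhibit uricase incompletely. Injection data cannot be scaled to predict it. Before starting the crossover, pilot saline against inhibitor, sampling at about one, two, four and eight hours.

If a rise is required, add 1.5 g/kg inosine to each dose, expecting only about 120 µM. A precursor is not always necessary: in Kunming mice, seven days of oral potassium oxonate at 250 mg/kg daily can raise urate, with accompanying kidney injury. Findings vary among laboratories, so verify either regimen locally.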